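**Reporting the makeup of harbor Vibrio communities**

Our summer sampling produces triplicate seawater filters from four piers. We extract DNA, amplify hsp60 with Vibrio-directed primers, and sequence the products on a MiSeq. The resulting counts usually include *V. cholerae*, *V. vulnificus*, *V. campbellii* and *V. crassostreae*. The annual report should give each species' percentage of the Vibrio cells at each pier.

1. Mark uncorrected *V. cholerae* and *V. vulnificus* values as likely overestimates, roughly double when they read 20–25%. Both chromosomes carry hsp60 in these species, and primers may also favor them.
2. Extract and sequence counted-cell mixtures alongside the filters, since copy number alone cannot supply the correction.
3. Calculate e = read share / cell share from an even mixture, then convert harbor read shares r with p_i = (r_i/e_i) / Σ(r_j/e_j) to offset unequal recovery.
4. Test this on uneven mixtures, because the expected bias is thinly documented and could differ here.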